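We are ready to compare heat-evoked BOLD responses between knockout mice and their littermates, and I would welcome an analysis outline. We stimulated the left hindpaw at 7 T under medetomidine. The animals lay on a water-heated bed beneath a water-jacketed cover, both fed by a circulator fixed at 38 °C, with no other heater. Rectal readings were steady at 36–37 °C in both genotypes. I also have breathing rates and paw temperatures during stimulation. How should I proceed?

You can use the ordinary group comparison. Body warming becomes a concern in pain imaging when the bed water is turned well above core temperature to offset losses into a cool bore. Skin over the pipes can then become noxiously hot while the rectal reading looks fine. Your water was fixed at 38 °C, however, and it cannot heat skin beyond its own temperature. That is below the roughly 40–42 °C needed to recruit heat nociceptors, and your mice stayed warm, so there is no reason to modify the bed or repeat sessions.

Realign the images and register them to a common template, applying the same quality criteria to both groups. Fit the stimulation blocks for each mouse and extract response estimates from regions chosen beforehand, such as the contralateral hindlimb cortex and thalamus. Average repeated runs within each animal. Check that breathing and delivered paw temperature were comparable between genotypes, then estimate the genotype difference with its confidence interval, allowing for litter and multiple regions. Give the water setting and rectal range in your methods.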